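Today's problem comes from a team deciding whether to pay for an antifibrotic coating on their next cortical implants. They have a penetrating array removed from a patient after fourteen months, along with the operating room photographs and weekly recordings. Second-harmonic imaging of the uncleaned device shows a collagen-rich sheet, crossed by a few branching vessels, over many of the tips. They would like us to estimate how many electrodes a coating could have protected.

You could count the covered tips, but that assumes the collagen is scar. Normal pia gives a second-harmonic signal too, and it can peel off at surgery and cover tips that spent fourteen months in cortex. No antifibrotic coating is designed to prevent that. Masking the vessels still leaves you counting the membrane between them.

So use those vessels. Trace them in the view facing the tips, mirror the tracing, and lay it on the pre-insertion photograph, with the grid positioned from the placement photograph. Matching paths indicate original pia. This approach has little validation, so satisfy yourself that shifting or rotating the tracing worsens the fit.

Next, did those tips ever pierce the pia? Open their recordings. Large spikes support penetration, with pia displaced at removal. Include the final sessions, because meningeal growth can slowly lift an array. Poor signals settle nothing.

Now label covered electrodes pial, probably fibrotic, or unresolved. Leave pia out of the coating estimate, and calculate it with and without the unresolved group. Remember that scar can coexist with pia.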